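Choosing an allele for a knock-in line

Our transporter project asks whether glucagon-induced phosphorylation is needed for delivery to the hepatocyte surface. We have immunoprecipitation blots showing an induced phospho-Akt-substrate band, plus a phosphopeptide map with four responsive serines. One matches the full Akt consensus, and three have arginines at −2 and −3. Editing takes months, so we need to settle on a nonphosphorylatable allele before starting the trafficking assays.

1. Count all four serines as candidates, because this antibody can recognize sites lacking the −5 arginine.
2. Test single and combined substitutions in plasmids first, with and without glucagon. Expect the consensus-site mutant to retain a band, so its normal trafficking would not show that phosphorylation is dispensable.
3. Choose a combination whose induced signal, normalized to recovered transporter, reaches background. Remap it, because the antibody may miss remaining sites.
4. Verify basal transport before editing, since a broken protein would confound the trafficking result.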